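Does a reagent do only the job for which it was added?

Supplying copper and zinc to metal-free SOD1 restores the enzyme's activity, but can also oxidize its cysteines. The protein may then fail to aggregate, possibly because of that damage, while bound metal receives all the credit.

Similarly, a venom enzyme used to remove one fatty acid from a phospholipid can yield some product lacking phosphate as well, probably owing to a contaminant. With the radioactive tracer on that phosphate, the extract still looks pure.

In each case a second transformation slips past the routine check.

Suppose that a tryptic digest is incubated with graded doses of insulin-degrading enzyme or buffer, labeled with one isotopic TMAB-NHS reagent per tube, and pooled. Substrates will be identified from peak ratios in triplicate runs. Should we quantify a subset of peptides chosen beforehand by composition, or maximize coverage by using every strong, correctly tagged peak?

A correct mass, like restored activity or a single radioactive spot, cannot show that a reactive treatment did nothing else. It describes only the molecules that survived. If one tag converts more of a peptide to other forms, that channel reads low, simulating cleavage in a treated sample or obscuring it in the control.

Choose the subset. TMAB-NHS preparations can carry impurities that iodinate tyrosine and histidine and cyanylate cysteine, shifting ratios regardless of enzyme activity. Include these modifications in the search, and omit every peptide containing any of the three residues, however clean its unmodified peak. Expect to give up about half the library, and report preferences for these residues as untested.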